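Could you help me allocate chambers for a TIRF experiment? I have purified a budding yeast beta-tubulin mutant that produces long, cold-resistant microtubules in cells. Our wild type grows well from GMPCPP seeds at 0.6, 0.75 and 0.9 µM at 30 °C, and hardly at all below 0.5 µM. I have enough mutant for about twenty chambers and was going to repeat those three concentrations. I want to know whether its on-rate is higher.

Spend the first six chambers finding where the mutant is measurable. Cold resistance suggests that it favors assembly, so at all three planned concentrations it could polymerize or aggregate away from the seeds.

Try it pure at 0.9, 0.6, 0.3, 0.2, 0.1 and 0.05 µM. If you see clean elongation, collect rates at several concentrations in that range and devote the remaining protein to independent repeats. Fit v = kC − b for each protein, where v is growth rate and C is concentration. Even without overlapping ranges, the ratio of the slopes k estimates the change in apparent on-rate.

If none of the dilutions works, combine 0.3, 0.375 and 0.45 µM mutant with equal concentrations of wild type. Pair these with pure wild type at 0.6, 0.75 and 0.9 µM. Also run 0.45 µM wild type alone. If those seeds stay bare while the blends grow, the mutant is contributing. Experience with blending is slim, so repeat it independently, and report the rates as belonging to the blend.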